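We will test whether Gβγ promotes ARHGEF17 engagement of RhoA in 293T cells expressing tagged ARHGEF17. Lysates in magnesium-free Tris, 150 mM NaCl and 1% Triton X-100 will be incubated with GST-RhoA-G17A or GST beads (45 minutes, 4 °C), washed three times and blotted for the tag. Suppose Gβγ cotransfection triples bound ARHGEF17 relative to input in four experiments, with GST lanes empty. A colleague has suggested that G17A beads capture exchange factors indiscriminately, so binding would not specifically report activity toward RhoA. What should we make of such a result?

The blot measures tagged ARHGEF17 retained by a RhoA mutant that mimics the nucleotide-free intermediate of exchange. That form binds tightly to accessible catalytic domains of exchange factors that recognise RhoA, and magnesium-free buffer favours it. The beads do capture many such factors, but the others carry no tag and cannot supply this signal. To mimic the result through competition, they would have to occupy much of the bait and then release it when Gβγ is present, which is unlikely with the usual excess of bead-bound protein.

Higher expression or nonspecific sticking could also increase recovery. Normalising to input accounts for expression, while the empty GST lanes argue against aggregation or binding to the support. Stickiness would have to be both selective for the RhoA bait and tripled by Gβγ. Indirect capture through a partner remains conceivable, but direct binding is much likelier for a protein with its own RhoA-directed catalytic domain. If Gβγ had no effect on engagement, the bound-to-input ratio should stay about the same, however many other exchange factors the beads collected.

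The threefold increase therefore supports the conclusion that Gβγ promotes ARHGEF17 engagement of nucleotide-free RhoA, the standard binding indicator of exchange-factor activation. The colleague's objection does not undermine that reading. The result does not measure catalytic turnover, establish preference over other GTPases or show that Gβγ contacts ARHGEF17 directly, but the stated question requires none of those.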